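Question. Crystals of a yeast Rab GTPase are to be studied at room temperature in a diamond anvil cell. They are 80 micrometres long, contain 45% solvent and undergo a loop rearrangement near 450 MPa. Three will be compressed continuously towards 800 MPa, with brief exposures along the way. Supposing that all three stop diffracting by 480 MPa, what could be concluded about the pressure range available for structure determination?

Model answer. The apparent limit coincides with a change of molecular shape, and every sample reaches it by the same uninterrupted route. Such a limit can belong to the route. Collective switching in a lattice is probably slow, so rising pressure may leave a patchwork of conformers without long-range order.

Here the Rab loop could supply that patchwork. Three failures would show that this ramp reproducibly fails, but quoting 480 MPa as the crystal's ceiling might greatly understate its range. Crystals of the related protein Ras fail near 300 MPa on a continuous ramp, yet tolerate about twice that after a night near 200 MPa. For Rab, this is grounds for suspicion only.

The test is to incubate a fresh crystal well below the transition before going higher. Start at two-thirds of the threshold, about 300 MPa, confirming that cell volume is still falling linearly. Hold for 12–16 hours, recheck the pressure and step upwards. Diffraction well above 480 MPa would disprove the ceiling. Another failure could mean that the new conformer cannot pack, but first try a longer hold or a different holding pressure.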